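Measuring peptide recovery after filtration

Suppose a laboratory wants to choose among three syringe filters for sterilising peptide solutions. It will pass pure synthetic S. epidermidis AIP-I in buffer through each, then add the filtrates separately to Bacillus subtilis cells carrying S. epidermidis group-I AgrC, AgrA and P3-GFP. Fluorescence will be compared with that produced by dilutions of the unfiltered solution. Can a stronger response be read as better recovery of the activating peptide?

The fluorescence in such an assay arises when an autoinducing peptide (AIP) binds AgrC, which activates AgrA and drives GFP expression from P3. The cells make no AIP, so the increase over background reflects what was added.

That increase can mislead when the task is to classify unfamiliar peptides. Some that inhibit agr in the native staphylococcus activate a B. subtilis receiver when given alone, and classification therefore requires competition against cognate AIP and confirmation in the native species. In this example, however, the only peptide present is the receptor's own AIP-I. Its role as an activator is established, and only its amount is in question. An ordinary standard curve is the right tool.

1. Grow one batch of receiver cells in tryptic soy broth with 0.01% xylose, and distribute it evenly across the plate.

2. Prepare a dilution series of unfiltered AIP-I, running from no peptide to a saturating dose. Keep the volume of buffer the same in every well.

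3. Pass equal volumes of peptide solution through several filters of each type. Pass plain buffer through each type too, to serve as a blank.

4. Add several dilutions of each filtrate to replicate wells on the same plate as the standards.

5. Read fluorescence and optical density at 24 hours. Subtract the medium blanks and divide fluorescence by density.

6. Fit the standard curve and interpolate the samples that fall on its rising portion. Dilute and repeat any that lie on the plateau, where different amounts give the same brightness.

7. Multiply by the dilution factor, then calculate percentage recovery as 100 times the filtrate concentration divided by the unfiltered concentration.

Within the rising portion of the curve, a brighter well at the same dilution means that more AIP-I passed through. The laboratory should choose the filter with the highest reproducible recovery.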